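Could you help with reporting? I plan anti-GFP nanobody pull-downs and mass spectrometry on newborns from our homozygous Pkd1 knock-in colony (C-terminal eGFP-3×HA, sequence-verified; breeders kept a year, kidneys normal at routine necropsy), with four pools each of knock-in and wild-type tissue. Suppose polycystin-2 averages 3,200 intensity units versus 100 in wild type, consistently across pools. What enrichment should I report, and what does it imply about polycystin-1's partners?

We divide 3,200 by 100 and get 32-fold, or five log2 units, assuming these are linear, comparably normalised intensities. Wild-type tissue gives us the background binding to the beads. If its value is imputed or near the detection limit, the exact ratio is approximate, but the enrichment remains clear.

Could the bulky tag distort polycystin-1's behaviour? It sits near the tail's coiled coil, which helps bind polycystin-2, so we should consider it. However, every copy in these homozygotes is tagged. Loss of Pkd1 function kills mice around or before birth, and substantial partial loss causes cysts. Our animals breed and have normal kidneys at a year, so an impairment large enough to undermine this result is unlikely, although subtle effects on individual contacts remain possible.

We should report about 32-fold enrichment of polycystin-2 over wild-type controls (log2 ratio 5), consistent across four pools per genotype. This supports polycystin-2 being a specific partner of endogenous polycystin-1 in newborn tissue, as expected from their known complex. It also serves as a positive control for assessing other enriched proteins, though the ratio itself does not measure stoichiometry or prove direct contact.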